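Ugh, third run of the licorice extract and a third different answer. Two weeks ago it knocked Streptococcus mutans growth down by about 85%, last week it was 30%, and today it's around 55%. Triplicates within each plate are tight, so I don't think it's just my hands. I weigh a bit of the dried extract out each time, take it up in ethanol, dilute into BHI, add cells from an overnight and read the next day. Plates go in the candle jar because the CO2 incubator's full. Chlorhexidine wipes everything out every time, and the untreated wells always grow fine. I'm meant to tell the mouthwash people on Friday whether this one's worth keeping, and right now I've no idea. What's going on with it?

Most likely you're dosing something different each time. Dried extract can be patchy, small weighings are imprecise, and licorice's active flavonoids can precipitate in BHI. Tight triplicates miss this because they share one preparation.

Mix the powder thoroughly, make one stock from at least 50 mg and freeze aliquots. Keep ethanol at 1% with a matched control, and subtract extract-only blanks.

The next suspect is the inoculum, so standardise it to about 5 × 10⁵ CFU/mL and fix the read time. The candle jar matters less, since your controls grow well.

Before Friday, run twofold series of the new stock and two separate weighings against two independent overnights. Differences between weighings implicate preparation, while differences between cultures implicate the cells. Compare MICs, since single-dose percentages swing widely near the threshold.

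I'd tell them to keep it provisionally: it inhibited every time, but its potency is unconfirmed.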